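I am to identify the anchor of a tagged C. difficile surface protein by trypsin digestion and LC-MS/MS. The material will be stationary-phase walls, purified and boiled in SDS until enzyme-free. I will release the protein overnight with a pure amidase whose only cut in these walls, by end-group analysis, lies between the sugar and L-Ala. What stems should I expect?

I'll be naming structures from masses, and relatives of equal size can pass for each other. On blots of cells expressing TTLL11, an unidentified protein runs among the tubulins and is easily scored as one. My equivalent would be a tetrapeptide stripped of L-Ala, which weighs exactly what a tripeptide does. That form turns up when intact cells are digested with the presumed amidase CD27L.

But something has to cut after L-Ala. My walls bring no active enzymes, and my amidase's specificity rests on chemistry with this substrate. I therefore expect stems beginning at L-Ala. I'll use the ordinary candidate list and read an addition of 372.164 Da as the tripeptide.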